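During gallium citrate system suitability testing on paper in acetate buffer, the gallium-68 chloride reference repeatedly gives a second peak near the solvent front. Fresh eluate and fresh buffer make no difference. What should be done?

Try iTLC-SG in place of the paper. On paper in acetate buffer, free gallium can split into two peaks, however fresh the reagents are. The fast one, probably an acetate complex, overlaps gallium citrate, so the method can count unlabelled gallium as product. This varies between labs, so confirm it by comparing both supports.

Use 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Run a 1 to 2 µL spot of eluate, with product in a separate tank. Use clean tanks, new tips and fresh strips to exclude citrate carryover, and check the buffer's pH. On iTLC-SG, eluate should give one peak near Rf 0.1 and product one near 0.9. Don't neutralise the reference to make paper pass, since hydrolysed gallium stays at the origin and can mask the fault.

If the eluate still migrates, try iTLC-SG with 9:1 methanol and acetic acid. Validate either replacement with the same controls. Don't report purity until suitability passes.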